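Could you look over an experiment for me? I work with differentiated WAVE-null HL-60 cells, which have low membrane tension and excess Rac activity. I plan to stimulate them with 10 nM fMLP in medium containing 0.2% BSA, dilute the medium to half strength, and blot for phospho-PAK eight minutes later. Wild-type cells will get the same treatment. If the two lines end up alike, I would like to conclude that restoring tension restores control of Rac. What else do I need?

You need to measure tension, because the rescue cannot vouch for it. At 3–15 minutes in half-strength medium, these mutants roughly double in volume and their Rac signalling matches that of similarly treated wild type, yet tether force shows no detectable lasting rise. Labs differ on this result, so test your own cultures. The following procedure is workable, though it has not been compared with others.

1. Measure volume and pull membrane tethers in isotonic medium.
2. Add an equal volume of deionized water containing 0.2% BSA and 10 nM fMLP.
3. Remeasure the same cells over 3–15 minutes, covering your eight-minute harvest, and confirm swelling.
4. Repeat with an isotonic sham and with a treatment known to change force.

If force climbs clearly above sham, keep that dilution and timing, with controls for other osmotic effects. If the positive control works and the confidence interval excludes a meaningful rise, dilute further and remeasure intact cells. Otherwise, improve the measurement. Until you have a measured rise, describe any rescue as an effect of hypotonic treatment.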